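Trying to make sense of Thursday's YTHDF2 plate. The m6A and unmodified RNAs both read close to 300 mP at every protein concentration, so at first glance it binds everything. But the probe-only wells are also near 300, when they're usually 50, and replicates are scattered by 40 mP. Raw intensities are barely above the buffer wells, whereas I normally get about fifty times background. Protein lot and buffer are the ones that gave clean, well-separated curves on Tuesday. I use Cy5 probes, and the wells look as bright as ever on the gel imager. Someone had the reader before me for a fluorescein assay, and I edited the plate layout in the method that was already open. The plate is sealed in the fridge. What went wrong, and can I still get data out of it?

You almost certainly read a Cy5 plate with the previous user's fluorescein settings, and the plate is probably fine. Editing the layout would have left their optics in place, so the reader saw little but background. Polarization calculated from that is noisy and often high, which explains 300 mP even without protein. The gel imager confirms that the dye is still there.

Let the plate reach room temperature, sealed and in the dark, for about 30 minutes, then spin it briefly and unseal it. Load Tuesday's method and check for excitation around 620 to 640 nm, emission around 670 to 690 nm and the matching dichroic, including whether anyone physically swapped the filter module. Use your Cy5 G factor and check gain and focal height.

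Read the probe-only and buffer wells first. If you get about fifty times background and 50 mP, read the rest. If intensity is still low, try fresh probe, and if that is also dim, have the optics checked.

The main storage risks are RNA degradation and loss of protein activity, either of which could lower the bound plateau or weaken apparent binding. If the plateau and m6A Kd resemble Tuesday's, use the data and note the delay. Otherwise, repeat the plate. Discard Thursday's original readings, and save a protected Cy5 method under your own name.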